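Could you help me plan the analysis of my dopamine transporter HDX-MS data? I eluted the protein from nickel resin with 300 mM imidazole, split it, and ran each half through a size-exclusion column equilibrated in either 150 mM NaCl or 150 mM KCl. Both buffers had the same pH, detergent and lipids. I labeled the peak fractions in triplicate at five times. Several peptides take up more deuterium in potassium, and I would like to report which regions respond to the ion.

You can compare the two states directly. Such comparisons become ambiguous when a nickel eluate is simply diluted into both buffers, because the remaining imidazole may alter exchange in one state more than in the other. Your size-exclusion runs separated the protein from imidazole and placed it in the target buffers, so you need no imidazole controls.

1. Check the peptide assignments and isotope envelopes. Keep peptides measured reliably in both salts, and inspect any with two populations separately, since an average mass hides that behavior.

2. Review your routine quality records. The protein should still bind ligand, and the two sets should share labeling temperature, deuterium fraction and quench conditions.

3. For every peptide and time, average the replicates and calculate ΔD = D(K+) − D(Na+), where D is deuterium uptake. Positive values mean more exchange in potassium.

4. Calculate the standard error as √(sK²/3 + sNa²/3), where sK and sNa are the standard deviations of the triplicates.

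5. Set a confidence limit from those errors with the appropriate t value, allowing for the number of peptides tested. Thresholds often fall around 0.3 to 0.5 deuterons, but your own scatter should decide.

6. Give most weight to differences that pass at consecutive labeling times and agree among overlapping peptides. Treat an isolated passing point as tentative.

7. Map the accepted increases and decreases onto the structure. Mark stretches without coverage so that nobody reads them as unchanged.

Report the regions that pass as responding to the replacement of sodium by potassium. Greater uptake is consistent with a more flexible or exposed backbone, although it does not locate an ion-binding site. Describe the size-exclusion step in your methods, and go ahead with the data you have.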